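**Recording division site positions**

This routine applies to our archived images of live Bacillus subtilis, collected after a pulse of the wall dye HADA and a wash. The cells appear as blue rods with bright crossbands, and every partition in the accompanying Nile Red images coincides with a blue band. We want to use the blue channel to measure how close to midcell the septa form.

1. Consider whether the wall dye misses septa. That happens in live Deinococcus radiodurans after a 30-minute BADA pulse, which labels the periphery but leaves growing septa dark and makes a membrane stain necessary. Here every membrane partition has a blue band, so use the blue channel as planned.
2. Draw an intensity profile along each dividing rod, because the crossband's peak locates the septum.
3. Divide the distance from that peak to the nearer pole by cell length, so that different sizes are comparable. A value of 0.5 indicates midcell.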